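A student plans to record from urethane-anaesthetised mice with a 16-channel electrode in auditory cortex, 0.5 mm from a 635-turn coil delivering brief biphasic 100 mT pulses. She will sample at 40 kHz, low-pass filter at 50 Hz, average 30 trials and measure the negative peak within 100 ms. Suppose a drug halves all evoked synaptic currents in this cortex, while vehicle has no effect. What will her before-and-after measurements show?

The slow negative wave in a cortical field recording mainly reflects summed synaptic currents, so its amplitude should fall roughly in proportion to them.

A coil this close will also induce a voltage in the electrode and leads. Because that voltage is time-locked and insensitive to the drug, it could mask the reduction if it contributed much to the measured peak. However, induced voltage follows the rate of change of the field, so its positive and negative parts cancel over a pulse that starts and ends at zero. A brief transient of this kind has very little content below 50 Hz. Sampling at 40 kHz captures it before filtering, and, with the amplifier within range, any remnant should be small and near pulse onset. The synaptic wave lasts tens of milliseconds and largely passes the filter.

She should therefore see the negative peak fall to about half its baseline amplitude after the drug, with broadly similar timing, while it stays essentially unchanged after vehicle.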